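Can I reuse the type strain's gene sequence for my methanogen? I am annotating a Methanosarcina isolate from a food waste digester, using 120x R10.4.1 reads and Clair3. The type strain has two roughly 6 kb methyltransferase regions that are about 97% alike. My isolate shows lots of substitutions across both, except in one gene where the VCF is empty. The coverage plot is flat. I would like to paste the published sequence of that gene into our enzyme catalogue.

Hold off until you have read that copy on its own. You have a long repeat with many variants, a combination in which the aligner can assign reads to the wrong region. The real base then shares its column with bases from the other copy, and Clair3 may stay silent. Flat coverage cannot exclude this, since the regions can simply trade reads. More depth would not correct their placement either.

Open the base counts for both regions. Near-unanimous reference support is what identity looks like, whereas splits much larger than in single-copy genes are a warning.

Most importantly, pull out reads that continue well into unique DNA, preferably on each side, see how many you have, and make one consensus per region. A de novo assembly crossing both regions works too. If splits survive this, investigate a further copy or a second strain.

Run Medaka with your basecaller's model as well. It can find SNPs that most callers lose this way, but that is barely tested, so compare it with your consensuses. Catalogue the resolved sequence, or mark the gene unresolved.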